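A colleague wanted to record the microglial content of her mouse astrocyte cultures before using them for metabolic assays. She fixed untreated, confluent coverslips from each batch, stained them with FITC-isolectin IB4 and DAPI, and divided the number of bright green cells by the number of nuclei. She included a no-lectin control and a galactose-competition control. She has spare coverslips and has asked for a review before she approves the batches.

These counts could make the batches look purer than they are. Against an astrocyte layer, IB4 may reveal mainly round, activated microglia and leave ramified ones indistinct. Untreated cultures are especially vulnerable. If two thirds of the microglia were ramified, the true content could be up to three times her estimate. Her controls address specificity and say nothing about overlooked cells, while relaxing the threshold would pull in astrocytes.

She should repeat the measurement with Iba1 as follows.

1. Treat spare coverslips with 4% paraformaldehyde for 25 minutes, permeabilize in 0.1% Triton X-100, and block with 2% donkey serum for two hours.
2. Leave them in rabbit anti-Iba1 overnight at 4°C, beginning at 1:800 and adjusting until slender branches are visible. A CD11b antibody that recognizes the mouse protein is another option.
3. Use a Cy3 secondary for one hour, counterstain with DAPI, and add FITC-IB4 in a buffer with calcium. Stain the batches side by side.
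4. Capture ten or more random fields per culture with identical settings, keeping the green channel off during selection.
5. Count all nuclei belonging to Iba1-positive bodies. Report their density, and divide their number by all nuclei to obtain microglial content.
6. Record round, IB4-bright microglia as a fraction of the Iba1 total. Assess brightness relative to adjacent astrocytes, and fix any automated size and intensity cutoffs using coded images scored by hand. Calling these cells activated would need support such as MHC II staining.

The concern comes from qualitative observations in rat cultures, so its size in mouse cultures is uncertain. She can find out by scoring green cells first, then displaying Iba1 and working out what share of each shape she caught. Unless the two stains agree, batch approval should rest on Iba1.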